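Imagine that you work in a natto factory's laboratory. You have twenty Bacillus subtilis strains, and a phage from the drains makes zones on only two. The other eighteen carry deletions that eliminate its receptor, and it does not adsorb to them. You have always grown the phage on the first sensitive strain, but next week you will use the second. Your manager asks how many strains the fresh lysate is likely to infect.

You should answer two. Now, switching the producing strain can sometimes widen a phage's range severalfold with no mutation, possibly because its DNA acquires methylation that protects it from restriction. But that protection only matters once the DNA is inside a cell. What did I tell you about the eighteen? They have no receptor, so the phage cannot even attach, and different methylation would not get it in. Make the lysate, titre it, run your routine spots, and expect the same two strains to be sensitive.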